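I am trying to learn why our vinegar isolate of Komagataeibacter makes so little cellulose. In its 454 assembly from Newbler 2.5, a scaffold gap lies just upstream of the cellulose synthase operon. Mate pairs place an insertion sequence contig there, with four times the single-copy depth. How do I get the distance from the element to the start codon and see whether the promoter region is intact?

Ordinarily one would paste the contig into the gap and measure, but that can create an upstream region your isolate never had. Newbler contigs may overlap by hundreds of bases, which pasting duplicates. This contig also represents about four loci, and its tip may carry neighbouring DNA from a different one. You could end up annotating another gene's promoter.

Reconstruct both junctions first. Take a kilobase from each side of the gap and search the contigs with BLASTN, starting at over 95% identity within the alignment and E below 1e-10. Accept properly oriented matches that extend into the gap even if they stop before the element contig ends, since requiring a complete overlap could wrongly exclude the insertion. Examine any leftover tip and see whether it matches the flank of another gap. Remove it, let your operon's own flank supply those bases, and merge each overlap once.

Check the added length against the mate-pair estimate and remap the reads. Then locate the element's boundary and measure to the start codon. An effect on transcription will still need an expression assay.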